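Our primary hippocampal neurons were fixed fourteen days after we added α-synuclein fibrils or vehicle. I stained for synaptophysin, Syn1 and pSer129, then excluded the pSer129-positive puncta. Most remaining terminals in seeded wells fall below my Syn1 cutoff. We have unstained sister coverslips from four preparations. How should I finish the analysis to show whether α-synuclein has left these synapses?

Use the sister coverslips to repeat the stain with an antibody against residues 130–140, leaving out pSer129, which could compete. Syn1 recognizes residues 91–99, which aggregates may bury even in pSer129-negative puncta. Within synaptophysin outlines, measure intensity above background and average by preparation. Report 100 × (1 − seeded mean / vehicle mean) separately for the two antibodies. Dimming with both argues for true loss, but if most terminals keep their C-terminal signal, describe them as retaining protein. Burial remains an unproven explanation, so check that the antibodies label similar fractions in vehicle wells, and try several cutoffs.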